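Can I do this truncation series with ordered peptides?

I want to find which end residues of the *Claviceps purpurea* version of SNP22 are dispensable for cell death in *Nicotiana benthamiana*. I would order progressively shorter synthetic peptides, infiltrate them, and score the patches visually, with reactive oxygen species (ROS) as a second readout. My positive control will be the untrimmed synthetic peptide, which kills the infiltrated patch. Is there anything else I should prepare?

The same elicitor residues can give different death scores depending on whether they are free or attached to a carrier. SNP22 from SGP1 itself triggers ROS without obvious death as a peptide, but kills as a fusion with His-tagged maltose-binding protein. That is why a ROS-active peptide that leaves tissue alive deserves a dose check and a fusion test before anyone calls it too short.

Your starting peptide already kills, though. The *Claviceps* segment is lethal in both formats, so you have a working death assay and no need to clone or purify anything.

Infiltrate each truncation at the same molar concentration as the parent. Put the parent and a solvent-matched inactive peptide on every leaf, rotate their positions, and repeat on several plants. Make sure the shorter peptides dissolve fully. Score ROS separately, since the two responses need not disappear at the same length.

Go ahead and order the series, and report the shortest one that reliably kills as the minimum free peptide for visible death at that dose.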